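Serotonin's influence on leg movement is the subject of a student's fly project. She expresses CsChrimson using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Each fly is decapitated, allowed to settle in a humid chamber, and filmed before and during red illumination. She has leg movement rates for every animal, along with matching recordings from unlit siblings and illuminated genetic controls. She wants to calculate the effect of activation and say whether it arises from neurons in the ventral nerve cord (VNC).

The calculation follows from what can change a fly's movement during a recording.

1. Define each animal's response as its rate during illumination minus its rate beforehand. This removes its baseline. Use matching time windows for unlit animals.

2. That response can contain drift over time, a reaction to light itself, the effect of activated neurons, and noise. Unlit siblings estimate drift, while illuminated genetic controls estimate drift plus the light reaction. Subtracting the mean illuminated control response from the mean experimental response therefore estimates the effect of activation.

3. The activation term includes every effector-bearing neuron that is present and lit. In an intact fly, this genotype can include a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain cells as well as VNC cells. The SEL cells resemble sugar-responsive neurons in position. That is why longer sips in intact, starved flies must be assigned to the combined population until its parts are tested separately.

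4. These flies were decapitated. Both clusters were removed with the head, so the labeled neurons remaining in the central nervous system are those of the VNC. The ordinary reading holds, and no further genetic restriction is needed.

5. To express the difference relative to variation among flies, calculate Cohen's d = (test mean − control mean)/s. The pooled standard deviation s is the square root of [(n₁ − 1)s₁² + (n₂ − 1)s₂²]/(n₁ + n₂ − 2), using each group's size and standard deviation. If responses are far from normal, use Cliff's delta, P(test > control) − P(test < control).

6. Calculate a confidence interval for the comparison with each control. If both support a change in the same direction, she can report that activating Trh/tsh VNC neurons alters leg movement in headless flies.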